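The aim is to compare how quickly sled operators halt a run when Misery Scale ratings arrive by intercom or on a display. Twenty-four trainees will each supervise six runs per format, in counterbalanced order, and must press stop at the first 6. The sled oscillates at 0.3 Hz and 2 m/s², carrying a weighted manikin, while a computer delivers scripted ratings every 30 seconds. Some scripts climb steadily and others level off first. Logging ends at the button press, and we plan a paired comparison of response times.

In a person exposed to continuing provocative motion, mild nausea can give way to vomiting in seconds, whatever the earlier ratings looked like. Runs with live riders therefore need either a stop before nausea or preparations for vomiting, along with observation after the motion ends. In this study the sled carries a manikin and the ratings are scripted. Nobody is exposed to the motion, so 6 is simply a cue, and both the threshold and the end of logging can stay as proposed.

Response time will run from the onset of the first 6 to the button press. We will take logarithms, average them for each trainee within each format, and apply a paired t test to the 24 pairs. Exponentiating the mean difference and its 95% confidence limits will give the ratio of response times between formats.

Both formats will use the same set of scripts in shuffled order. Premature presses and missed cues will be tabulated separately. The result will be reported as a measure of operator speed under each format.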